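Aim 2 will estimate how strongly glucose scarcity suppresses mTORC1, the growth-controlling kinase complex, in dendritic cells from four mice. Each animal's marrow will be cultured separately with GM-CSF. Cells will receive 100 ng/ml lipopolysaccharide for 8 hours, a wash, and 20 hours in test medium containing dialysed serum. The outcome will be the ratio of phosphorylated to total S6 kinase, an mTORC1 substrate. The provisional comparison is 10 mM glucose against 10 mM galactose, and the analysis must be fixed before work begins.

The primary comparison will instead be across 10, 4, 2, 1 and 0 mM glucose, with nothing replacing the missing sugar. In mouse dendritic cells prepared and activated this way, falling glucose switches mTORC1 off and the energy sensor AMPK on. Cells moved to galactose show neither response, so the provisional comparison would miss the suppression we aim to estimate.

Each ratio will be expressed relative to the same animal's 10 mM sample and plotted against glucose concentration. Cells given the mTORC1 inhibitor rapamycin at 20 nM will set the floor. Phosphorylated S6 will corroborate the outcome, and phosphorylated acetyl-CoA carboxylase will report AMPK. Only conditions in which cells remain viable will be interpreted. Loss of the transcription factor HIF1α will not count as evidence, because galactose causes that too.

A co-investigator asks in the margin, "Does anyone actually know why galactose leaves it on?"

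There are two plausible explanations, and we cannot say which is right. The extra respiration on galactose could meet energy needs, or its metabolites could signal that sugar is plentiful. Neither would make galactose a valid model of shortage here, so we will register the glucose titration as the primary analysis.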